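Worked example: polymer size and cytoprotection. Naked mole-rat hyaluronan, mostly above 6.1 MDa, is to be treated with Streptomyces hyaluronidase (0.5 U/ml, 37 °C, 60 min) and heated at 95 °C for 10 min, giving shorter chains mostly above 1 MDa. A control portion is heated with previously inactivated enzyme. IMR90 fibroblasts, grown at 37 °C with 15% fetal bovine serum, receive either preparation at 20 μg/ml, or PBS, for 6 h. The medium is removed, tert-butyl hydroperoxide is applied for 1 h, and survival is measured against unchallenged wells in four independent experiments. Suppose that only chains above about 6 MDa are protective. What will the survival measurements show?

Your comparison depends on the control chains staying very long, so I would look first at the heating. Heat inactivation is routine for ordinary hyaluronan, where occasional breaks hardly matter, but a single central cut takes an 8 MDa chain below your threshold. To abolish protection, though, heating would have to cut most chains. Near neutral pH in clean buffer, thermal cleavage is slow, and my rough expectation for ten minutes at 95 °C is that only a minority will be hit. Acidic buffer or contaminating iron or copper would make it worse, but nothing you describe points to a severe loss.

The other concern is degradation during the six hours with cells. Serum hyaluronidase works mainly at acidic pH and has little activity in culture medium, while fibroblast turnover should handle only a small share of a 20 μg/ml pool in that time. The added enzyme has been heated in both preparations. Most long chains should therefore persist, and further shortening of the digested material cannot make it protective.

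You should see higher survival with the control hyaluronan, heated with inactive enzyme, than with PBS. The digested preparation should give survival close to PBS, provided its tail above 6 MDa is small, because chains of one to a few megadaltons are inactive under your assumption. Unchallenged wells should be similar across groups. A pulsed-field gel of the heated preparations and spent medium would document the sizes, but I expect the contrast to hold.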